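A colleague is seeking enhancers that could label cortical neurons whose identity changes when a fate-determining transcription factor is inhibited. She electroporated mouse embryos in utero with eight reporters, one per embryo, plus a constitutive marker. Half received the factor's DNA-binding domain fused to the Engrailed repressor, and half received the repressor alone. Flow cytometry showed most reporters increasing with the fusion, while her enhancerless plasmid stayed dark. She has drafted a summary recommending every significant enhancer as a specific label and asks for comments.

The recommendation is premature. Fusions of this kind can increase reporter expression broadly, possibly through nonspecific activation or by promoting differentiation. Engrailed alone does not reproduce that effect. The dark plasmid shows that the backbone leaks little, but a reporter with almost no activity cannot reliably show whether active enhancers are all being boosted.

The boost can be around two- to fourfold, enough to give convincing p-values. That figure derives from a single fusion in chick retina and should not become a cutoff for cortex. She should measure it in a repeat:

1. Select an enhancer from an unrelated cortical cell type, or preferably several. The factor must not specifically control either the enhancer or that cell type. Clone each into her backbone and verify countable signal among electroporated cells at harvest. This is the addition that matters most.
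2. Keep the enhancerless plasmid, and add reporters known to be induced and repressed by the blockade. They should move in opposite directions.
3. Deliver every reporter with the marker and each effector separately. Use about four embryos per condition, then repeat the experiment independently.
4. Obtain each fold change by dividing the mean percentage of marker-positive cells expressing the reporter with the fusion by the corresponding mean with Engrailed.
5. Calculate S = candidate fold change / reference fold change. A reporter-by-effector interaction on log percentages gives a confidence interval, which she should adjust for eight candidates.
6. Recommend only enhancers that rise significantly and have that interval above 1 in both experiments. Describe those resembling the reference as indistinguishable from background.
7. Examine the raw percentages, because a high baseline limits the ratio and a near-zero baseline makes it erratic.

For the survivors, overlap with a second-color reporter can confirm activity in the intended neurons. Overlap alone cannot establish specific induction, and passing these tests does not show that the factor acts directly.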